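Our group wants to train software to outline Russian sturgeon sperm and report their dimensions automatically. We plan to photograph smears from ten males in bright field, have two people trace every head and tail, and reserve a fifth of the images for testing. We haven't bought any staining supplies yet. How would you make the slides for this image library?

Your reference images and your test images will pass through the same preparation. Whenever that is so, a change in shape caused by the preparation goes undetected, because the standard contains the same error as the thing being checked.

Both tracers could agree, and the software could match them perfectly, while all three were outlining enlarged heads. You would then release an apparently validated tool that reports heads too large. Faint tails would add a second fault, since tracings that stop early give lengths that are too short.

With Russian sturgeon, the familiar quick stains cause these problems. Diff-Quik swells heads even in fixed smears, and its standard schedule doesn't show tails. A minute per solution brings marked swelling and only faint tails, whereas five seconds avoids swelling but leaves tails barely visible. Plain eosin also swells heads. The cause is unknown.

Buy Spermac, which shows both structures at sizes close to those from electron microscopy. Immerse smears in the kit's fixative for 5 minutes and air-dry at 37 °C for 15 minutes. Stain for 1 minute each in A, B and C, washing in tap water after each, then dry and photograph at 1000×. Before anyone starts tracing, check a few slides for slender heads, roughly 8 µm long including the acrosome and 1.3 to 1.5 µm wide.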